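Cells surrounded by food may still lack what one particular task requires, and their low output then passes for inability.

Fly larvae abandon yeast paste containing Erwinia bacteria when it sits on nutrient agar, yet remain when it sits on plain agar. The bacteria probably need fresh nutrients to make their repellent, and the yeast does not suffice.

Likewise, fibroblasts given labelled galactose reportedly build less of it into lipids when glucose is lowered to avoid diluting the label. They have the tracer, but probably lack energy and building blocks. In both cases, a conspicuous supply distracts from an inadequate one.

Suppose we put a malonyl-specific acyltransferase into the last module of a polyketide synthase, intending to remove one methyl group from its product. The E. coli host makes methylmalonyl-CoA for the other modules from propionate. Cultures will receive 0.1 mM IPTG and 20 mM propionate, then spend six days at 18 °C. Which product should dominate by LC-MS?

Here too, one ingredient is provided and another taken for granted, so the step needing the second may falter. Propionate is the conspicuous supply, like the yeast or galactose. The new domain needs malonyl-CoA, which E. coli regulates tightly, spends on fatty acids and depletes in stationary phase. Unlike the bacteria on plain agar, the synthase has a substitute available. Expect mostly methyl product, perhaps by twentyfold or more, even from a sound domain.

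Raise malonyl-CoA before judging the swap. Richer feeding alone will not do, because the host makes little use of malonate without the importer MatC and the ligase MatB. Introduce both genes from Rhizobium trifolii, and add 20 mM neutralized sodium malonate at induction, keeping the propionate. This can shift the ratio over a hundredfold. Confirm that desmethyl titre itself rises, and that the rise requires both the genes and the feed.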